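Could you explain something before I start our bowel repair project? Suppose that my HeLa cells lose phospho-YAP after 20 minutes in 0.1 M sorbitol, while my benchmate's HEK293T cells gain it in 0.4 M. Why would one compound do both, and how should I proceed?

Both responses occur in those lines, and the decrease depends on the kinase OXSR1. Why they run in opposite directions is unsettled. Stress intensity may be responsible, or starting phosphorylation, which shifts with serum and crowding, may decide it.

Laboratories also disagree on the direction, so treat one line with 0, 0.1, 0.2 and 0.4 M for 20 minutes under identical culture conditions. Read phospho-S127 against total YAP, along with CTGF mRNA. Build the repair model on 0.1 M, which approximates the osmotic increase in regenerating mouse colon.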